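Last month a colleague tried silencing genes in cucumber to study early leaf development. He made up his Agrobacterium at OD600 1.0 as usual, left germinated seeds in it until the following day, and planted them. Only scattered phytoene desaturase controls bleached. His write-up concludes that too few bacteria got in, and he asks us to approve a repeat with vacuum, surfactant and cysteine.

He should try fewer bacteria first. When seeds soak for many hours, silencing often peaks well below the density used on leaves, so sparse bleaching need not mean poor entry. A one-day soak at OD600 0.4 may suffice without any of his additions. As that value is unconfirmed for his cucumber, he should replicate batches at 0.2, 0.4, 0.6, 0.8 and 1.0, holding time constant and pairing each with an empty-vector control. Whichever produces the most usable silenced seedlings per starting seed should become his working density.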